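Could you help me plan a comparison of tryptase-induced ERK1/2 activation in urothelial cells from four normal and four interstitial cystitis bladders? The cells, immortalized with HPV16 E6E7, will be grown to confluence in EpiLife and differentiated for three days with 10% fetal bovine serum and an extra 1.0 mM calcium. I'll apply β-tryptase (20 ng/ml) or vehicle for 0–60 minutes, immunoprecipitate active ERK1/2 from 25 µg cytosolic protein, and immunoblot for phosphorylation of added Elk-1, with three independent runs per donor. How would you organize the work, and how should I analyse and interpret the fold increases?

Tryptase cleaves PAR-2 to activate ERK1/2, and Elk-1 phosphorylation reports that activity. E6E7 could shift basal signalling, but it chiefly targets p53 and Rb, both groups share it, and each line has its own vehicle control, so it is unlikely to create a group difference.

Process normal and cystitis lines together at matched passage, sampling at 0, 5, 10, 15, 30 and 60 minutes. Using unsaturated blots, divide each signal by its time-matched vehicle. Average the three log ratios per donor, then compare time courses with four donors per group, reporting basal activity too. Consistently larger or longer increases in cystitis lines would indicate greater ERK responsiveness to tryptase.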